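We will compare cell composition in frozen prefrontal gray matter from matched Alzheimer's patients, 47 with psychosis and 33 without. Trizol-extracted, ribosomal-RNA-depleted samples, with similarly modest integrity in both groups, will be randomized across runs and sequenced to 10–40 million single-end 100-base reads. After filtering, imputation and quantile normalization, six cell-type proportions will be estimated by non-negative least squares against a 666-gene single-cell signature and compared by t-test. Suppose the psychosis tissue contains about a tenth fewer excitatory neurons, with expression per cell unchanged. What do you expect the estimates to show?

My first question is whether the shallower libraries could lose enough marker signal to mimic neuron loss. Even if only a few million reads land in exons, a marker at 20 counts per million receives dozens of reads, and the fit pools hundreds of genes. Excitatory neurons are also abundant and RNA-rich. Dropout would have to be widespread and concentrated in the psychosis group, which is unlikely with these depths and randomized runs. Similar integrity likewise argues against degradation creating a group difference.

Then I consider the scale of the estimate. Deconvolution gives something closer to shares of RNA than cell counts, and the total shrinks when neurons disappear. If excitatory neurons supply roughly half the RNA, losing a tenth takes their share from 50% to 45/95, or about 47%. Quantile normalization and an imperfect reference could compress that somewhat, but should not reverse it. With expression per cell unchanged, the markers should track the loss.

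I therefore expect a lower estimated excitatory proportion in psychosis, by roughly two to three percentage points, or about 5% in relative terms, with small compensating rises in other types. Significance is less assured than direction. If the between-person standard deviation is around five points, the standard error of the difference is about 1.1, making detection plausible but borderline, and greater scatter would probably leave it nonsignificant. I would read the decrease as a real change in relative composition, without treating its size as the percentage of neurons lost.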